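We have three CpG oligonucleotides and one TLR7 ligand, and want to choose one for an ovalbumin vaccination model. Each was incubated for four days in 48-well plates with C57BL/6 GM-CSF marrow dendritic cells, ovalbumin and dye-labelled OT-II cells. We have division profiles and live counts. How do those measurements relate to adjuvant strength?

Observed division reflects stimulation opposed by two agonist-induced brakes, nitric oxide and prostaglandin E2. Removing only nitric oxide leaves the other engaged, so little recovers. Estimating stimulation therefore requires crossing 40 μM L-NMMA with 10 μM indomethacin at plating: neither, each and both. Within each arm, calculate R = response with agonist and antigen ÷ response with antigen alone.

Doubly inhibited R estimates stimulation but omits suppression, which may matter in animals. Higher uninhibited R, with lower nitrite and prostaglandin E2, may identify the better adjuvant. Support for this is limited, so confirm by measuring expansion around eleven days after immunising mice.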